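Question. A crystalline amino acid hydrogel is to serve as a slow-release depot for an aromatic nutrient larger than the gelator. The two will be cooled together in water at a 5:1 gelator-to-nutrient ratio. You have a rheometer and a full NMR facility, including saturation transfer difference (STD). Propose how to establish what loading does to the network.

Model answer. The carrier exchanges its own components with solution. Structures of this kind have no fixed site count, so guests can join without displacing anything. Exchange signals may diminish through a larger free pool or, probably, through slower release.

Nutrient STD with reduced gelator STD could therefore be mistaken for damage when the nutrient, large and exchanging though it is, is reinforcing the fibres.

Because gelator STD can decrease whatever happens to stiffness, first measure dissolved gelator by fully relaxed proton NMR against a coaxial standard, using an unloaded control with equal gelator. Then seek rigid nutrient in wet gel by carbon-13 cross-polarisation magic angle spinning. Broad nutrient peaks plus nutrient STD support incorporation. If more gelator is also solid, stiffening is plausible, and should be tested by measuring the storage modulus.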